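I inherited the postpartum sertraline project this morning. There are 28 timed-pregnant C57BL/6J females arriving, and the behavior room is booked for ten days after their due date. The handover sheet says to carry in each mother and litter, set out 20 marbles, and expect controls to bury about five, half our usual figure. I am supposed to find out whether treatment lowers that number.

Above all, I have to take the pups out of the test. With them there, I should expect about one buried marble, so the sheet's five is far too hopeful and sertraline would have no room to act. Swapping cages won't rescue it.

I'll equalize litters to six and keep them warm down the corridor, out of hearing. Each dam gets 30 minutes alone on 5 cm of sawdust, then 20 minutes with the marbles. Anything at least two-thirds covered counts.

The basis for this is slim, so I'll first try untreated dams both ways. That gap bounds my expected decrease, and 16 × (SD / decrease)² gives my group size.

I'm tempted to find the dose in spare virgins, but repeated low-dose citalopram can push separated mothers back near the floor without moving virgins at all. Sertraline may or may not behave similarly, so I'll find its dose in dams.

I'll also check rotarod and activity against vehicle mothers, and describe the endpoint as burying during pup separation.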